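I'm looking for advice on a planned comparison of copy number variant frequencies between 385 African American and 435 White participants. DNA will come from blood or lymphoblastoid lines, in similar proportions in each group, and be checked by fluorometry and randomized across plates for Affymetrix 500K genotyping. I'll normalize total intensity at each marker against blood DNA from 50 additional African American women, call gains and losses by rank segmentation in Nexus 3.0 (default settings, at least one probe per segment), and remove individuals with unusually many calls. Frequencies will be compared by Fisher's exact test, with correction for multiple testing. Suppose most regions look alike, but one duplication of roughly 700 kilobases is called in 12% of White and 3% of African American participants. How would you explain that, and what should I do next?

Let's turn the percentages into people: about 52 White and 12 African American carriers, a gap that should survive correction.

Could noise produce it? Allowing one-probe segments will admit some false calls, but 700 kilobases spans roughly a hundred markers at this array's average density. Even with much sparser coverage, noise would rarely lift the same stretch in dozens of people, and randomized plates give it little reason to favour one group. Culture artefacts are similarly unconvincing, because cell lines are equally represented.

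What about our African American reference? If about 3% carry one extra copy, the baseline becomes 2.03 copies, which barely affects detection of three. We also apply that same baseline to both groups.

The likeliest explanation is a real, inherited duplication whose frequency differs with ancestry, for which drift and population history are sufficient. Next we should inspect the regional intensity plots, check that the gap holds in blood samples, and compare the coordinates with known structural variants. We should then confirm copy number by droplet digital or quantitative PCR at two or three unique sites, using called carriers and noncarriers from both groups. We should expect the difference to hold.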